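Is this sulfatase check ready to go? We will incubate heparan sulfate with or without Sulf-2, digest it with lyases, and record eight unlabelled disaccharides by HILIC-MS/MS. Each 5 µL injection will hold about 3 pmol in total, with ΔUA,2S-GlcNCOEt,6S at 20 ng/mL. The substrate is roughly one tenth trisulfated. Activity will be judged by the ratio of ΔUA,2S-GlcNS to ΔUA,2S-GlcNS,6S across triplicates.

Best answer: A fixed addition that resembles a scarce analyte always makes me pause, because its background can outweigh the real signal. This standard can do that to ΔUA,2S-GlcNAc,6S, probably through an impurity, obscuring amounts below about 0.25 pmol. It may well happen in your vials.

To mislead you, however, the inflated value has to enter your answer. Your ratio uses two N-sulfated species, both measurable at much lower amounts with this spike present. It involves neither the affected disaccharide nor a total that includes it.

Run the assay as written, and take a reproducible rise in the ratio over the untreated control as evidence of activity.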